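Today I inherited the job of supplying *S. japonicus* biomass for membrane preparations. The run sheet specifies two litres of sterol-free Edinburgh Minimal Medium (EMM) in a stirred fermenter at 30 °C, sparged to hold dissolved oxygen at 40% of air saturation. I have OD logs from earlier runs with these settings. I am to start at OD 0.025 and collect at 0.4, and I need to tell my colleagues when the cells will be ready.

Does this yeast in EMM call for any extra groundwork? It would in a strictly anaerobic run. It can grow that way without sterols, but laboratories have had conflicting outcomes with EMM, so I would check it in my own vessel after an anaerobic preculture. Here the controller holds dissolved oxygen at 40% of air saturation. This is an aerobic culture, so I'll keep the medium and plan from the existing logs.

1. I'll plot the natural logarithm of blank-corrected OD against time for each earlier run. The slope of the linear region gives μ, and ln(2)/μ gives the doubling time. I'll also note the lag and confirm that OD 0.4 falls within that region.
2. I'll calculate the duration as lag + ln(0.4/0.025)/μ. A sixteenfold increase takes four doublings, so I can check the arithmetic in my head. The variation between runs tells me how wide a collection window to announce.
3. I'll grow a shaken overnight starter in EMM at 30 °C, diluted so that it is still exponential when I need it. Matching the earlier starters should keep the lag similar.
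4. I'll calibrate the oxygen probe as usual, bring the sterile medium to temperature, and set the stirring and gas supply according to the run sheet.
5. I'll measure the starter and calculate its volume as 0.025 × 2,000 ml divided by its OD. A starter at 0.5 would mean adding 100 ml to 1,900 ml of medium.
6. I'll sample just after mixing and again about two doublings later, then update the expected finish from the current OD.
7. I'll have the centrifuge ready, harvest at 0.4, and record the actual time for the next run.

I can give my colleagues a provisional time as soon as I have fitted the logs this afternoon.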